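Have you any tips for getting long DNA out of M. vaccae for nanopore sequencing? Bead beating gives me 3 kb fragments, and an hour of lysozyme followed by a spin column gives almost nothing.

I would use a much longer enzymatic lysis followed by organic extraction. An hour of lysozyme barely opens the lipid-rich envelope, so your column probably received very little DNA.

Grow 25 to 50 mL to mid-log phase with 0.05% Tween 80. Adding glycine to about 1% for the last generation or two weakens the wall. Wash the cells and thoroughly resuspend each 50 to 100 mg of wet pellet in about 500 µL of TE, pH 8. Add lysozyme to 5 to 10 mg/mL and RNase A to 100 µg/mL, and leave overnight at 37 °C. Follow with 1% SDS and 0.2 mg/mL proteinase K for two to three hours at 55 °C. The lysate should turn viscous, which is your best early sign of success.

Bring the NaCl to at least 0.7 M, add CTAB to 1%, and heat for ten minutes at 65 °C to remove polysaccharides. Extract with chloroform, then phenol-chloroform, then chloroform again, mixing by slow inversion. Precipitate with 0.6 volumes of isopropanol, spool the DNA if possible, wash in 70% ethanol and dissolve overnight in 10 mM Tris. Use wide-bore tips after lysis and avoid overdrying.

If the lysate stays thin, delipidate the next pellet with 2:1 chloroform-methanol and remove all solvent before adding lysozyme. The quicker fallback is just 10 to 20 seconds of gentle bead beating after the lysozyme, followed by size selection. That sacrifices length, but reads around 10 kb will often close the genome.

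Before making a ligation library, look for an A260/280 near 1.8, an A260/230 of at least 2.0, and reasonable agreement between Qubit and NanoDrop. Extract several tubes in parallel, because removing short fragments can cost half your DNA.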